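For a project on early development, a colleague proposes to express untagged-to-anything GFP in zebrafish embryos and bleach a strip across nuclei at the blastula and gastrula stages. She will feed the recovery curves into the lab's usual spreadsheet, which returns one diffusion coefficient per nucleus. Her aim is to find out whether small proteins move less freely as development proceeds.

A recovery curve arises as bleached and unbleached molecules exchange places inside a closed nucleus. Fast molecules start exchanging while the laser is still on, and any slow ones linger into the tail. An instant-bleach, one-component formula misses the early movement and blends the rest, so a slow pool of a few percent can lower D while the fast D holds steady.

This dependence on the model is known from EYFP in cultured feline kidney cells. The pool itself turns up in some laboratories and not in others, so her embryos need checking at both stages.

Her most useful change is to swap the spreadsheet for a simulation of the true bleach timing and stage-specific nuclear outlines. She should fit one component and examine early and late residuals across clutches, after confirming that purified GFP in viscous solution fits properly.

If nuclei alone misfit repeatedly, she can try two components, treating them as a description that hindered diffusion could also produce. I recommend keeping the second only if it abolishes the misfit, and then comparing the stages on fast D and slow fraction separately.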